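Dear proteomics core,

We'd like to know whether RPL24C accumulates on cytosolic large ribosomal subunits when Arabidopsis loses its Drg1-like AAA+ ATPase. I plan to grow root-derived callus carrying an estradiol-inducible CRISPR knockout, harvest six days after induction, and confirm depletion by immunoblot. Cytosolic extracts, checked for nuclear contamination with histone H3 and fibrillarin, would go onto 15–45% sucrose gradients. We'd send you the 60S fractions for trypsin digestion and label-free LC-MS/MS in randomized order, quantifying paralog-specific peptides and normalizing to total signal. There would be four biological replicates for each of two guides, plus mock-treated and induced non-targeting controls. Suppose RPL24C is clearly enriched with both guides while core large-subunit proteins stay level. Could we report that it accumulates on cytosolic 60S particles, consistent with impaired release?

The mass spectrometer will report RPL24C peptides in whatever sediments near 60S, so I want to work out what could raise that signal if cytosolic subunits carried no extra protein.

Nuclear precursors are the strongest candidate, since an Rlp24-like factor loads before export and leaked particles would sediment in much the same place. However, you are checking both histone H3 and fibrillarin, which cover chromatin and nucleolar material. Selective leakage without either marker is possible, but it would have to be greater with both guides than in the controls, which seems unlikely if the blots are clean.

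Could another protein supply the signal? The abundant mature L24 paralogs might if shared peptides were counted, but paralog-specific peptides remove that ambiguity. Organellar ribosomal proteins also differ in sequence, and root callus should contribute little chloroplast material. Free RPL24C would stay near the top of the gradient, while aggregates would tend to spread or pellet, so large subunits are much the likeliest carrier.

I also wonder about normalization. Losing an abundant co-sedimenting complex could inflate everything else, but core large-subunit proteins would then rise too. If they stay level, there is more RPL24C per large subunit in that fraction. This does not establish more copies per cell, but your claim does not need that. Mosaic editing would mostly dilute the effect, and the immunoblot checks that depletion occurred. The induced non-targeting control covers estradiol and Cas9 expression, while two guides make an off-target explanation improbable. Six days does leave room for indirect effects, which would matter if you claimed to have shown that the ATPase itself removes RPL24C.

I would go ahead as planned. Given the results you describe, I am fairly confident you can report that RPL24C accumulates on cytosolic 60S particles, consistent with impaired release. The remaining risk is that the mechanism is indirect, and your wording already allows for that.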